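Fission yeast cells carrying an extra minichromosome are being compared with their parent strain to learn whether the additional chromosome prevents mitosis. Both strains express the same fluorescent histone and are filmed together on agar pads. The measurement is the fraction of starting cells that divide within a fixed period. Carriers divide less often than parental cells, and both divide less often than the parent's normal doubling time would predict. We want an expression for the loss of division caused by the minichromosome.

The parental cells fall short of their normal growth, so observation itself may carry a cost. Let b be their fraction dividing without filming, m the loss due to the minichromosome, and i the loss due to imaging. Let s be any further loss because carriers tolerate imaging less well.

Filmed parents then divide with proportion b − i, and filmed carriers with b − i − m − s. Subtraction gives

D(filmed) = m + s.

Identical filming has removed i but left s, and no number of movies can separate s from m. Without filming, the proportions are b and b − m, so

D(unfilmed) = m, and s = D(filmed) − D(unfilmed).

We must therefore split each culture of both strains between filmed and unfilmed pads, matching medium, temperature and timing. Start from isolated cells, and score all four groups by one final brightfield count of those that have divided.

For proportions p and group sizes n, the standard error is approximately √Σ[p(1−p)/n], summed over the two unfilmed groups for m and all four for s. Only m measures the minichromosome's effect in ordinary growth.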